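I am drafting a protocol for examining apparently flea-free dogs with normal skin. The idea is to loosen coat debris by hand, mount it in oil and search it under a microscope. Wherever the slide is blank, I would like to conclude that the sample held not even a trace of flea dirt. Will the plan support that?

It won't. Wet blotting paper gives more positives than microscopy in such brushings, chiefly the lightly contaminated ones. I need to save dry debris, scatter it on white blotting paper, add three drops of sterile water and look for reddish halos after ten minutes' drying.

Bloody crusts could mislead me, so I'll mark crusts and characteristic dirt particles at ×40 before wetting. If the extra halos arise from dirt, I'll try half each way and accept either positive, though that may not beat one whole-sample test. I'll report "none detected" only after reading the paper.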